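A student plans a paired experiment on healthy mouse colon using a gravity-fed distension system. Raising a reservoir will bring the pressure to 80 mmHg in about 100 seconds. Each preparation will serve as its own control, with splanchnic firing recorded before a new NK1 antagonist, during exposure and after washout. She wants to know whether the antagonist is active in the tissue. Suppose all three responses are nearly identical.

**1. Does the tight pairing justify calling the antagonist inactive?**

No. Pairing reduces variability, but it cannot make a response depend on substance P. In unsensitised mouse colon, the established antagonist aprepitant also fails to lower firing detectably on such a ramp, despite cutting the response to a slow 120 mmHg ramp by about a third.

**2. Could she just lift the reservoir higher?**

She should not count on that. Too little time for peptide release is the likely problem, though pressure might be what matters. She should therefore change both speed and endpoint.

**3. What should she run?**

She should pump at 1 mL/h against a closed outflow, with atropine and nifedipine at 10 µM each. After two 0-40 mmHg reference ramps, each colon receives antagonist, vehicle or 10 µM aprepitant, maintained through one 0-120 mmHg ramp. She then expresses baseline-subtracted firing as a percentage of the second reference peak. Her verdict should come from comparing the areas under the three groups' pressure-response curves.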